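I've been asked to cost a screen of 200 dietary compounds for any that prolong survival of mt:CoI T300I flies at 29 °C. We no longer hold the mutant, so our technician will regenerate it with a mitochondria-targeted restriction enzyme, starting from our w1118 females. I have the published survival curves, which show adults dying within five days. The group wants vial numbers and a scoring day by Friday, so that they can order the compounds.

Survival curves like these come from flies carrying the selected mutation plus every other mtDNA variant their mothers had. The published flies had leucine at CoIII residue 109, which is harmless alone but makes T300I lethal in the heat. Most stocks, including the w1118 that has been checked, have the rescuing proline. Our remake would probably be healthy, leaving the compounds nothing to rescue. I can't give vial numbers until I have settled the donor.

First, I'll sequence the whole mtDNA coding region of our own cultures and compare it with the original mutant or its parent. I'll include our germline drivers, since the original donor was one. I want that maternal lineage or the closest match with homoplasmic leucine 109.

Second, that mtDNA must travel through females in every cross, because males cannot supply it later. If a driver matches, its females go to males carrying the enzyme.

Third, I'll confirm both sites and homoplasmy in recovered lines, keep the donor as a control, and backcross everything to males of one stock.

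Fourth, I'll pilot survival at 29 °C and size the screen from that. If adults outlive five days, I'll check CoIII first. A proline line stays as a suppressed comparison while we remake from a leucine donor.

If unexplained rescue follows the mothers after backcrossing, mapping is a separate budget. I would combine mutant and suppressing genomes by cytoplasmic transfer and select recombinants with a germline enzyme cutting each at a different position. That takes thousands of females. Among recombinants retaining T300I, I would find the segment rescued lines share, narrow it with a nearer cut, and selectively cut residual wild-type genomes to exclude their contribution. Remaking the mutation in a natural carrier would confirm the candidate.

Only this one pair is established, so on Friday I'll request sequencing and a pilot before any compounds.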